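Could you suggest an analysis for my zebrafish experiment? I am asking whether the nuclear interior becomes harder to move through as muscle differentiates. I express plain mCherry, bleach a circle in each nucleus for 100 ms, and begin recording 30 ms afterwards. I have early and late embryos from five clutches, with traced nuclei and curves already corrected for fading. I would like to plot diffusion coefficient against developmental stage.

Bleaching over-represents slow molecules, because they stay under the laser while fast ones come and go. If older embryos gained a slow pool of just a few percent, your plot could show D falling while most mCherry moved exactly as before. Some labs detect such a pool with free fluorescent protein and others do not, so test each stage.

First, simulate diffusion within each traced nucleus, with sealed edges, through your 100 ms bleach and 30 ms wait. Treating the bleach as instantaneous would itself lower D. Adjust bleach strength to match the first image, and leave out fading, since you have corrected it.

Next, fit one component to the entire recovery. Average the residuals across nuclei and look for an early deviation that recurs between clutches.

Then try two components, starting near 50 µm²/s, 1 µm²/s and 5% slow, and varying those guesses. Accept the extra pool only where it removes that deviation.

If it does, plot fast D and pre-bleach slow fraction separately, bootstrapping clutches for intervals. Avoid calling the pool bound protein, since photophysics can look similar.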